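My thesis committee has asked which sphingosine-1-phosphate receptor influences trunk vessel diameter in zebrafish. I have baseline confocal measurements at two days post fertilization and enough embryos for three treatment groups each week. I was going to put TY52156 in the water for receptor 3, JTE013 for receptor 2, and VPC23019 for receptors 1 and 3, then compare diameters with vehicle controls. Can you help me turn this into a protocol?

The usual design assigns each drug its catalog target, but those targets are mammalian, and all three of your groups could end up mislabeled. In zebrafish, 100 µM TY52156 appears selective for S1pr1. VPC23019 at 50 µM appears to inhibit S1pr1, S1pr2, S1pr3a and S1pr5a, while 50 µM JTE013 is unlikely to counter excess S1pr2. No binding measurements back these assignments, so test them before measuring vessels.

Find out which receptors your trunk vessels express. Then inject separate groups of one-cell embryos with zebrafish receptor mRNA, starting at 150–300 pg for s1pr1, 20 pg for s1pr2, and 300 pg for s1pr3a or s1pr5a. Include any other receptor you detect, and adjust amounts until the defects are reproducible. Expose every group to each drug or vehicle from 5.5 to 24 hours post fertilization, and score the proportion affected.

Treat a drug as subtype-selective only at a dose that rescues one receptor's defects and leaves the others unchanged. Take that dose into your diameter experiment, and confirm any effect with a transient CRISPR knockout.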